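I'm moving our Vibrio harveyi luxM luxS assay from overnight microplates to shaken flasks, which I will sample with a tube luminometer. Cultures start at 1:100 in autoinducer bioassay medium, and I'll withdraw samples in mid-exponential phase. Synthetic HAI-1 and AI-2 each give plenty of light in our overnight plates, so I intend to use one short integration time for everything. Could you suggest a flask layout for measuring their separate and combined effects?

Prepare for the HAI-1 flask to be about a thousand times dimmer than the AI-2 flask. Your earlier sampling time is the important change. The strain retains CqsA, so your overnight wells may have contained accumulated CAI-1 as well. In young cultures given only HAI-1, the other receptors keep feeding phosphate into the relay and hold light down.

1. Check that your integration time resolves dim samples from medium blanks without saturating on bright ones. Allow for over three orders of magnitude.
2. Cross D-HAI-1 and AI-2 at 0, 0.1, 0.25, 5 and 25 µM. Expect AI-2 to plateau above roughly 5 µM.
3. Compute R = (light − blank)/optical density, and look for R(both) > R(HAI-1) + R(AI-2) − R(vehicle).
4. Judge HAI-1 activity at 0.1–0.25 µM AI-2, where 0.1 µM can roughly double the output.
5. Sample the same flasks again at 14–16 hours.

Not every laboratory sees this pattern, and the contribution of CAI-1 is inferred. Verify it by giving HAI-1 to a triple synthase mutant with and without a CAI-1 source.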